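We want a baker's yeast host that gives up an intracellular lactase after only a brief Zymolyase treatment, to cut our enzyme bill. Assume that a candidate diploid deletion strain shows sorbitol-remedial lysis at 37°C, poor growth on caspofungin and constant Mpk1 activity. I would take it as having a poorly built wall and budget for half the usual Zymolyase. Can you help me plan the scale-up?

That saving may not exist. The rgc1Δ rgc2Δ diploid has those same traits, caused by glycerol it cannot export properly, yet Zymolyase lyses it more slowly than wild type.

Measure digestion directly. Put washed 30°C cells in water near A600 0.7, add 150 µg/ml Zymolyase 20T, and follow absorbance against wild-type and no-enzyme controls. Check glycerol per A600 in unstressed log-phase YPD cultures too, including wild type and fps1Δ. If it is several-fold high, test suppression by deleting both GPD1 and GPD2 before blaming wall construction. Scale up only a host that digests faster.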